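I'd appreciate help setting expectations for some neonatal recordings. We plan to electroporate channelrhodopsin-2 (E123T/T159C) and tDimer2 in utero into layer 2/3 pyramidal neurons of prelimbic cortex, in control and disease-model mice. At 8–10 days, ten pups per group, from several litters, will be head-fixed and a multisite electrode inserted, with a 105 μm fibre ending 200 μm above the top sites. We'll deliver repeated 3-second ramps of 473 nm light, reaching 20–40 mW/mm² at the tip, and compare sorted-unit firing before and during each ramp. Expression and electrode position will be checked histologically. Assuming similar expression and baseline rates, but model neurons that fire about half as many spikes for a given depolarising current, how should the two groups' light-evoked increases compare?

Optogenetic stimulation with unit recording was largely developed in mature neurons, and it relies on sufficient opsin, cells that sustain firing, and light that does little by itself. At 8–10 days, in utero electroporation has allowed about two weeks for expression, and the high input resistance of immature neurons makes modest photocurrents effective. These cells do enter depolarisation block more readily, which could compress the difference if controls stalled early. A gradual ramp, however, passes through their working range, so any flattening should be confined mainly to its end.

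Light could also warm the tissue or generate electrode artefacts, adding an apparent response to both groups. The fibre face is about 0.0087 mm², so the stated irradiance amounts to only 0.17–0.35 mW at peak. Warming should be roughly a tenth of a degree or less, whereas rivalling direct opsin drive would probably require degrees. Slow ramps produce mostly slow photoelectric signals, which spike filtering and waveform sorting remove. Neither effect is likely to matter here.

Finally, only a fraction of pyramidal cells will be transfected, so sorted units include indirectly driven and unresponsive neighbours. This dilutes the average response in both groups, and recurrent connections may shift the ratio, but nothing given suggests compensation large enough to cancel a twofold deficit.

Similar expression and illumination should deliver similar currents. Both groups should therefore increase their firing, with a clearly smaller increase in model mice, roughly half the added spikes of controls among directly driven units.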